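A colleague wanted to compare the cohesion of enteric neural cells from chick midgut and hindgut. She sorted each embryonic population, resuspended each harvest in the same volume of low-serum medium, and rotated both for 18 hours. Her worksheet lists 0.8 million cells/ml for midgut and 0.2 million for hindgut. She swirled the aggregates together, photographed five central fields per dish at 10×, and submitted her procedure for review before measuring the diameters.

The main weakness is that gut region and starting density changed together. It is tempting to assume that aggregates stop growing at a characteristic size however many cells are supplied. For quail cells, that is a fair approximation only from roughly 0.2 to 0.5 million cells/ml. Denser suspensions tend to make smaller aggregates in disproportionately large numbers, so the midgut cells could appear less cohesive simply because their harvest was better. This knowledge rests on one laboratory's work, and it needs checking in chick. She should repeat the comparison as follows.

1. Let the cells recover from sorting, count them, and bring both populations to 0.3 million cells/ml. This is the most valuable correction.

2. Keep volume, duration, speed and sorting gates alike. Longer culture, faster rotation and neuron enrichment can each increase diameter.

3. Run midgut cells alone at 0.2 and 0.8 million to learn what density does by itself.

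4. Select the objective using the dense culture's smallest aggregates, beginning at 20× phase contrast. Determine field numbers from the sparse culture. If it offered four aggregates per field, reaching 50 would take 13 fields.

5. Write down inclusion criteria in advance, and keep a separate tally of small or loose clusters. For diameters, settle the sample for five minutes, pipette the lowest 20 µl into a non-adhesive dish and swirl. For numbers, tile everything, because a swirled centre is unrepresentative.

6. Check the density pilot against N2/N1 = (C2/C1) × (f2/f1) × mean(d1³)/mean(d2³), where N is count, C is density, f is the fraction incorporated and d is diameter. This assumes equal volumes, equal packing and negligible division. Smaller aggregates without a greater than fourfold count should prompt a search for dead or unincorporated cells.

7. Confirm the findings in independent preparations before attributing any difference to gut region.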